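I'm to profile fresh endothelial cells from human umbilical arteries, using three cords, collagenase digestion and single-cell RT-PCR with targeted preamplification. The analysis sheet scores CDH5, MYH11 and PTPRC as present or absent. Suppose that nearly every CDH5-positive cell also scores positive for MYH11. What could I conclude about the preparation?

My sheet reduces identity to ticks, and a rigid checklist misfiles real cases with an unexpected trait. Fly screens do this when they call a mutant normal from its PCR band, although its protein is undetectable.

I might likewise declare that I had no true endothelium. Yet mouse aortic endothelial cells can all carry slight Myh11. That finding is thinly supported and unexplained, so for cords it's only a suspicion. Still, ticks alone would establish neither doublets nor a mesenchymal transition.

I need levels, with smooth muscle from the same arteries as reference. If a clear gap separates the groups, I'll try the midpoint of their median MYH11 Ct values and keep CDH5-positive cells with weaker signal. Then I'll check for endothelial ADGRF5 and ADGRL4, and for little or no LGR6 and MRGPRF, once I've confirmed that those two mark cord muscle.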